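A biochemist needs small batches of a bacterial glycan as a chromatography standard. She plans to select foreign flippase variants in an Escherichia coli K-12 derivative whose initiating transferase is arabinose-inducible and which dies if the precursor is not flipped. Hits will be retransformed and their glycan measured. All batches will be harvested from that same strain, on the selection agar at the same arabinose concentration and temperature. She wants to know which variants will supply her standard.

**Question 1. When can a retransformed flippase hit prove misleading?**

It can mislead when it was selected with inducible pathway entry and is then used, or claimed to work, with native entry. Most Cps23BJ variants obtained by zinc induction in serotype 2 pneumococcus do not survive that move. Such a change calls for a fresh growth test in the destination strain and medium.

**Question 2. Does her plan involve such a change?**

It does not. She will harvest from the selection strain, with the same agar, inducer level and temperature. Her selection therefore tests exactly the conditions of use. Whether a variant could support a cell with native entry has no bearing on her batches, so she has no reason to construct that strain.

**Question 3. How should she choose a variant?**

She should discard survivors without glycan, which may have escaped by disabling the pathway, and retransform the other alleles to separate real rescue from background suppressors. She can then pick a confirmed variant that yields enough glycan and start preparing her standard.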